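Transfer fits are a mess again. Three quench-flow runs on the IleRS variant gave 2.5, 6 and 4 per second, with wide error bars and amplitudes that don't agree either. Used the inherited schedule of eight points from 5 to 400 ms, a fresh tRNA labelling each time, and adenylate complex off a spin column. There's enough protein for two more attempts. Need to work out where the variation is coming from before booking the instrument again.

My best bet is the schedule. At 4 per second, the reaction is only 80% complete by 400 ms, so the fit never sees a plateau and trades amplitude against rate. That would explain both disagreements and the wide errors. A schedule inherited from wild type can be too short even for an editing-site variant, since the CP1 aspartate-to-alanine substitution can slow transfer, depending on the orthologue.

I can check without spending protein by refitting all three runs with one shared rate and separate amplitudes. If the residuals look fine, there's no evidence that the rates differ. The slowest original fit having the largest amplitude would point the same way.

Next comes the tRNA, since each labelling may have a different chargeable fraction, which mainly shifts amplitude. I'll charge any leftovers to completion with wild type. Last is adenylate loss during or after the spin column, which could shift both parameters. Hand-quenched 10 second endpoints from fresh and aged complex should expose decay. If it's unstable, I'll form it in the syringe with ATP, amino acid and pyrophosphatase.

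For the next run, I'll use one tested tRNA batch, at least fivefold excess complex, a zero, and points at 20, 50, 100, 170, 250, 400 and 650 ms, then 1, 2 and 4 seconds. Repeating 250 ms at the end will catch drift. I'll book once the bench endpoints agree and keep the last protein for an exact replicate.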